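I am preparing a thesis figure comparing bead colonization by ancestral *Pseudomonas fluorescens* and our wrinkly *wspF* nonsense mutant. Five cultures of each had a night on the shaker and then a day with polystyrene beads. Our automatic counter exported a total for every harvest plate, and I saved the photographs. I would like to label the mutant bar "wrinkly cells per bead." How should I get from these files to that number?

Totals like yours come from two rounds of growth, during which cells that stop overproducing matrix can gain ground. These smooth variants probably carry suppressor mutations, and they can end up on beads alongside wrinkly cells. Your counter adds the two together.

Reopen the photographs and classify the mutant colonies against ancestral ones of equal age. Multiply each type's count by the dilution factor and by recovery volume / plated volume. For every replicate, plot total and wrinkly colony-forming units per bead, and give the smooth share of all colonies.

Be prepared for one or two colonies in five to be smooth, which would make your proposed bar about 1.25 to 1.7 times too high. That expectation has narrow support, and your allele may behave differently.

If you did not plate the inocula, repeat the assay from at least three separate wrinkly colonies without extra passages. Score both inoculum and harvest to learn when the mixture developed. Break up aggregates before plating, because a whole wrinkly clump registers as one colony and exaggerates the smooth share.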